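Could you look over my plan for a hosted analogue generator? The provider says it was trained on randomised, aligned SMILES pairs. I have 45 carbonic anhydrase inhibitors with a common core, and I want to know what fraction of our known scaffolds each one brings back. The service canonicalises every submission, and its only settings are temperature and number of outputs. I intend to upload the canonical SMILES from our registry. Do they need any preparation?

Your registry export will do. A model trained this way can miss many scaffolds when fed canonical strings, so with direct access I would write the shared core first and force the decoder to begin with it. Your provider, however, canonicalises whatever arrives, which erases any reordering, and it has no setting for a prefix.

For each inhibitor, divide the distinct known Bemis–Murcko scaffolds recovered by the number known, leaving its own scaffold out of both, and then average. Upload the canonical strings and report that average as the service's recall.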